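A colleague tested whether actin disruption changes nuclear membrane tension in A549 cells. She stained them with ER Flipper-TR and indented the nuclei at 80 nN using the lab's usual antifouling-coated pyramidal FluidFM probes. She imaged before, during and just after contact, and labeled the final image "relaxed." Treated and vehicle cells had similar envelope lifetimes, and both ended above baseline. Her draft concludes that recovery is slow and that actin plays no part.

Neither conclusion is secure with this probe. Retracting a pyramid, even a coated one, tends to drive envelope and ER lifetimes above their hold values, probably through renewed stress. The "relaxed" image may show the most stressed state recorded.

She should reanalyze envelope, ER and contact site individually, taking the long component of a two-exponential reconvolution with the short component fixed in each image. Alongside hold minus baseline, she needs each cell's first post-retraction value minus its final contact value. Slow recovery cannot make that number positive. Before attributing an increase to retraction, she should show that it exceeds changes in untouched cells and in cells indented continuously for an equal time.

The essential revision is to repeat drug and vehicle with sharpened cylinders, matching stiffness, hold duration and retraction speed. Cylinders avoid the second rise and deform the cell more locally, so they can reveal an actin effect that pyramids miss. This behavior has not been widely tested, and she should pilot both shapes in her line before rewriting the conclusion.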